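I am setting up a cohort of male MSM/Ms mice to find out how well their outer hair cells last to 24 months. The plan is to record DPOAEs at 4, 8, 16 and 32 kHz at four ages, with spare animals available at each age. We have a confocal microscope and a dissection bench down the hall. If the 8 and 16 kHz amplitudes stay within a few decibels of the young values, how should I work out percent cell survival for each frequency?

Count the outer hair cells at each cochlear place, because the amplitudes cannot be converted into survival. In two-year-old males of this strain, emissions at 8 and 16 kHz can stay nearly youthful with roughly half to three quarters of the cells missing at the nominally matching places. The cause is unknown. The survivors may be enough to sustain the emission, or better-preserved cells nearer the base may supply it.

Here is a workable scheme.

1. Record DPOAEs and then collect and fix the same ears at 2, 10, 18 and 24 months. Collection is terminal, so allocate animals to each age now, and allow a few days for the histology.
2. Label the cochleae with anti-myosin VI antibody at 5 μg/mL and phalloidin at 4 units/mL.
3. Image at 0.4, 1.0, 2.0 and 4.3 mm from the apex, nominally 4, 8, 16 and 32 kHz. Include every position, since a healthy base cannot stand in for the apex.
4. Count inner and outer hair cells separately over 100 μm at each position.
5. Calculate percent survival as 100 × count / mean count at the same position in 2-month-old mice. Use MSM/Ms for that reference, because starting numbers differ among strains.
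6. Compare survival with amplitude change at each frequency. Keep low counts even when the emission is normal. The counts show which cells remain, though not whether they work.

If you hope to screen later cohorts by DPOAE, first record about five young and five old mice at your usual and at lower stimulus levels, then count those ears. Whether lower levels reveal the loss is not established. If both measures fall together, screen by DPOAE and count occasionally. If only counts fall, stay with histology. If neither falls, sensitivity is still untested.

For this cohort, report survival from the counts and present the amplitudes as a separate result.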